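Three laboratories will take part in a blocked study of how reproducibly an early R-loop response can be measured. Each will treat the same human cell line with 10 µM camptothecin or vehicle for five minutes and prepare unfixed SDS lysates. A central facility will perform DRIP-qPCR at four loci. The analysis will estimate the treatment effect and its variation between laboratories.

The interval between drug removal and lysis is unspecified. At selected loci, immediate lysis hides transient gains and reduces stable ones, so a faster laboratory could appear to have less responsive cells.

Every laboratory will therefore wash both arms with PBS, allow 15 minutes in drug-free medium at 37°C, and then lyse. Hybrids may grow during that wait, so effects will be reported as post-recovery gains. We will model log percent input with treatment, laboratory and their interaction, including only samples whose logged timing follows this schedule.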